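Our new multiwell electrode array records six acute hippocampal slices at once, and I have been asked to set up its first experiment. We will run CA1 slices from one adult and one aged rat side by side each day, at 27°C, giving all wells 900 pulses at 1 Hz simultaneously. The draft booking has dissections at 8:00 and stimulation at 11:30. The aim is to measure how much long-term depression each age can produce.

Above all, I must push stimulation back to 1:00–3:00, so that it falls 5–7 hours after each rat's dissection. Simultaneous wells match the clock, but aged slices take longer after cutting to become able to depress fully. At 11:30, every plate could reproduce the same temporary deficit.

That timing has only narrow support, and our array may behave differently. I will first stimulate fresh wells at staggered times, chart depression against hours from dissection by age, and book the main runs for when neither curve is still climbing.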